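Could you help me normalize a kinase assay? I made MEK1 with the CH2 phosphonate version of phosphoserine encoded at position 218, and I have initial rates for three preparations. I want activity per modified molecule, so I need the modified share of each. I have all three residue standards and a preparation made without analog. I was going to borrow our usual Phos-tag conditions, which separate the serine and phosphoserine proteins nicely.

Shorten that run before calculating any activities. Despite what its pKa suggests, the analog can migrate much more slowly than phosphoserine, and your usual conditions may smear it. Undercounting it would inflate activity per modified molecule. Stop once the analog standard is compact and separate, leaving serine and phosphoserine together. Check its position, since little is known across proteins. Blot the entire resolving gel and measure the matching high band absent from your no-analog preparation. Multiply total enzyme by upper / (upper + lower), then divide each background-corrected rate by that amount.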